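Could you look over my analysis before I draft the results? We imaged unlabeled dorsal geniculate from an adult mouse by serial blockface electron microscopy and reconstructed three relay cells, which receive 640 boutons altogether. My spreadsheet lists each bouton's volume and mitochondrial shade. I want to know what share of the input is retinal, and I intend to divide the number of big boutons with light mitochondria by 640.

Call that ratio putatively retinal for now, because it may be inflated. Interneurons make similarly sized dendritic terminals (F2 boutons) whose mitochondria can also look light.

1. Reopen every pale or ambiguous bouton, whatever its size, and inspect all its sections. Reclassify it as F2 if it receives a synapse besides making one.
2. Follow the others back. Accept those from axons with consistently pale mitochondria, reject those from dendrites bearing presynaptic sites, and list unclear ones separately.
3. Since labs report mixed findings, blindly grade known interneuron terminals to see how often yours look retinal.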